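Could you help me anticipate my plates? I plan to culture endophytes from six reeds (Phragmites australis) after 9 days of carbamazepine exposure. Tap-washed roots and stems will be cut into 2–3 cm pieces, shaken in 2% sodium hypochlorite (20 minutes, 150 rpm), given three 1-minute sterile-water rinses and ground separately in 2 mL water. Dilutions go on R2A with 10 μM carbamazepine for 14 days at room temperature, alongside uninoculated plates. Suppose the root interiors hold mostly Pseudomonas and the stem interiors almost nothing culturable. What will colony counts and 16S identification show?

My first thought is whether surface bacteria could survive and pass for endophytes. Root crevices and leaf sheaths offer some shelter, but 20 minutes of shaking in 2% hypochlorite is a strong treatment. Survivors would have to rival the recovered interior population to change the root result, which seems unlikely. On nearly empty stem plates, though, a few surviving spores could account for much of the growth. Uninoculated plates cannot reveal that, so I would also plate the final rinse and tissue imprints.

Could the bleach work too well? Reeds have hollow stems and air channels in their roots, and cutting opens both. I expect killing near the ends and in fine roots. However, trapped air resists flooding of narrow channels, and the outer barrier layers of mature roots slow sideways entry, so bacteria within thicker pieces should persist. Even a tenfold loss would leave a well-colonised root distinguishable from an almost empty stem.

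Then I wonder about bleach carried into the 2 mL homogenate. Three rinses remove most of it, and ground tissue supplies abundant organic matter that consumes the remainder. Draining the stems and adding a thiosulfate rinse would be cheap protection. The other materials look benign: 10 μM carbamazepine is only about 2.4 mg/L, unlikely to inhibit growth, and R2A supports Pseudomonas well.

I therefore expect root plates to show clearly more colonies, mostly appearing within two to five days and identified by 16S as Pseudomonas, with a minority of other genera. Stem plates should have no colonies or only scattered ones, and uninoculated plates should stay clear. Root counts will vary among plants and underestimate the original population. Because R2A supplies other carbon sources, growth will not itself demonstrate carbamazepine degradation.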